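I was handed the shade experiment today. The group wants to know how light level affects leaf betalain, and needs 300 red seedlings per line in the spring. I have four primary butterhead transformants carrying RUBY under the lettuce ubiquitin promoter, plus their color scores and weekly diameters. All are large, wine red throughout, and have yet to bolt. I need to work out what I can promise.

Most people would let them self and count on a thousand seeds apiece. I should expect 0–50, because lettuce this red appears to be male sterile, even with strong growth and yellow pollen. I will stagger wild-type sowings now, wipe their pollen onto the stigmas from the first flower, and harvest tagged heads two weeks later. That still means only tens per line, so I cannot promise 300. The evidence is slim, so my filled seed counts will set the design. If pink plants would do, I will suggest a weaker cassette.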